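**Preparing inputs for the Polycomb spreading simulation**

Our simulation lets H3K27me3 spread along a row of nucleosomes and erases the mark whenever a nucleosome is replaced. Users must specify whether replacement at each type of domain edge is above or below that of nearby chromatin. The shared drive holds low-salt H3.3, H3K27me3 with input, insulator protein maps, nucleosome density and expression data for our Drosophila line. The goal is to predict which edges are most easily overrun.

Do not set replacement rates from H3.3 height. Although it follows turnover genome-wide, it peaks at dCTCF-bound edges where labeling shows locally lower turnover. The model would erase marks fastest at positions where replacement is probably slow.

1. Obtain metabolic labeling data for new histones, such as CATCH-IT, from the same cell type. This matters most, because it determines the direction of each setting.
2. Bin input-normalized H3K27me3 at 200 bp. Compute T = (L − R)/√min(L, R), where L and R are the left and right means, floored above zero. Find candidates with 4 kb flanks and a threshold from randomly resampled bins. In each, pick the bin maximizing |T(4 kb) × T(600 bp)|, since poor alignment smears narrow features. Avoid mixed material such as whole embryos, because the score needs sharp transitions.
3. Point all edges the same way, and verify that expression and active marks are higher on the euchromatic side. This catches flipped edges.
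4. Sort edges by the proteins bound within 1 kb, because opposite behaviors cancel when pooled. Retain each protein's non-boundary sites for comparison, as dCTCF lacks the mismatch elsewhere.
5. Overlay H3.3, labeling and nucleosome density for each class. Compare labeling at the H3.3 peak, usually 200–600 bp into euchromatin, with its flanks. Both signals should rise at GAGA factor sites, which serve as the positive control.
6. Check that any dip remains after allowing for occupancy, because fewer nucleosomes can also mean less label. Enter the direction that survives this check.
7. If labeling is unavailable, record turnover as unmeasured and treat dCTCF edges as probably slower. Try a range of rates, including no difference, because the evidence is averaged from one cell line and gives no established effect size. Do not present the output as proof of what holds an edge in place or as a prediction for an individual locus.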